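Read hastily, a yeast colony that won't grow on selective medium has failed to rebuild its broken nutritional gene. Yet sequencing can show that mutant colonies like this carry exactly the right repair product. Nobody knows why they don't grow.

My reading on fungal mating runs similarly. Colonies bearing both parents' markers are taken as a count of cell fusions, but in some species, mutants whose nuclei can't merge fuse normally and still give few colonies, probably through later arrest or death. Both assays credit an event only if growth follows it.

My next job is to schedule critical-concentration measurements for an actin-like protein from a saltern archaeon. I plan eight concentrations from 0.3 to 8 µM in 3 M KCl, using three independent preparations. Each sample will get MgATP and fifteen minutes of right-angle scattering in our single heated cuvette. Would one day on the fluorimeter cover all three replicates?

I too would be recording an event only when it clears a second hurdle, and replication can't recover what consistently falls short. Assembly is my repair or fusion, and scattering brightly enough is my colony growth. I could spend all three preparations on baselines and wrongly declare the protein unable to polymerise. My hurdle is optical, though, so I may be able to help the product over it.

One haloarchaeal actin sediments with ATP but needs a crowder to scatter detectably, probably through bundling. Its three-hour endpoints in PEG give about the same critical concentration as pelleting. For my protein that is only a suspicion, so the booking waits on a pilot.

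I'll first run PEG-free pelleting, then compare scattering at 8 µM with and without 17.6% PEG 8000, including ADP and protein-free tubes. If PEG proves necessary, I'll incubate staggered replicates in it for three hours at 37 °C, book the instrument for endpoints and later plateau checks, and compare the breakpoint with pelleting.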